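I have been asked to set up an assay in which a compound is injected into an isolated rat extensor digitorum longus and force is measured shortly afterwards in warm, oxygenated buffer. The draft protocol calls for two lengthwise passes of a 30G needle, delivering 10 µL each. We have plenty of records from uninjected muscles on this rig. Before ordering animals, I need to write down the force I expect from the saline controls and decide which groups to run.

The natural first move is to divide the needle's cross-section by the muscle's and allow for a loss of a few percent. That would set my expectations much too high. Two such passes take away roughly 30% of maximal specific force, even with nothing in the syringe, and 20 µL of saline adds no detectable loss. The fibers are short and slightly oblique, so a long track may cross and disable many of them, although that explanation is untested.

My planning figure is therefore saline force ≈ 0.7 × our uninjected maximal force. It rests on limited evidence, and I would not carry it over to larger muscles, other needles or animals allowed to recover.

To get our own figure, I will pilot untreated, needle-only and saline muscles, all handled for the same length of time. Needle-only against untreated tells me what puncturing costs, and saline against needle-only tells me what the fluid costs. The measured saline-to-untreated ratio then replaces 0.7. The compound gets judged against saline, since even a tolerated solution can leave a muscle a little under two-thirds as strong as an uninjected one.

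Every injection must have the same number, length and direction of passes. I will look for damage at 100–200 Hz, because twitches and 60 Hz contractions can miss it. If we add a challenge, I will divide the force afterwards by that muscle's post-injection baseline, and also report N/cm² so that the starting weakness stays visible.

I will be satisfied if untreated muscles match our records and the two punctured groups sit close together. Should saline fall well below needle-only, I will examine the solution and its volume. If we simply need stronger muscles, I will try fewer or shorter passes before cutting the volume.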